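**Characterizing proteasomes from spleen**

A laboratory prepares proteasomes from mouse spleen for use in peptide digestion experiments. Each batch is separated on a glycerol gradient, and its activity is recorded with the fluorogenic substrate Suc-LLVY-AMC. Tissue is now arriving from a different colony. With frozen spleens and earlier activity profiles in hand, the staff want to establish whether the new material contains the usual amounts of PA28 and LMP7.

Answering this question requires immunoblots for both proteins, because cleavage can miss the loss of either. Although PA28 strongly stimulates purified 20S cores, its absence may hardly alter a macrophage gradient peak. Missing LMP7 is replaced by standard β5, and whether activity then decreases, persists or increases is disputed. The disagreement is unexplained, and the PA28 evidence is limited, so check how spleen behaves in your hands.

1. Obtain wild-type, PA28-deficient and LMP7-deficient tissue, and take replicates through the following steps before judging new batches.
2. Disperse the tissue and lyse the cells by freezing and thawing in low-salt buffer with 2 mM ATP, about 1 mM MgCl2 and 10% glycerol. Reserve some lysate.
3. Load equal protein amounts onto 20–40% glycerol gradients containing ATP and magnesium. Centrifuge at 280,000 g for 20 hours.
4. Incubate fractions with about 100 μM Suc-LLVY-AMC for 30 minutes at 37°C, and read the fluorescence.
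5. Locate the control peak, expected near 31–33% glycerol. Divide each sample's summed peak activity by the wild-type sum.
6. Use the separation and scatter of the controls to set thresholds. Do not assume a direction or fold change.
7. Blot every reserved lysate for PA28β and LMP7, whatever its activity. This is the decisive step, although PA28β may not reveal selective PA28α loss or defective docking.

Weak PA28 staining with a nearly normal peak indicates PA28 depletion. LMP7 status is read from its band alone. If PA28 and the peak both fall clearly, suspect an additional defect, such as inhibition or fewer cores. Examine such batches with core α-subunit blots, and assess assembly on native gels probed for α4, Rpt6 and PA28β.

Partial depletion need not resemble a knockout. PA28 can also influence peptide processing, so batches with matching peaks may still differ in later digestions.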